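What else disappears when a control omits the treatment? In stressed Arabidopsis, estradiol used to switch on a transgene can itself lower stress markers, even in plants without the construct. Withholding it removes both influences, so the transgene looks protective.

In prime editing, just directing the DNA-nicking enzyme to a reporter gene can lower its protein without any edit. A guide that targets nothing misses this, and editing looks too efficient. Both comparisons bundle a side effect with the intended one.

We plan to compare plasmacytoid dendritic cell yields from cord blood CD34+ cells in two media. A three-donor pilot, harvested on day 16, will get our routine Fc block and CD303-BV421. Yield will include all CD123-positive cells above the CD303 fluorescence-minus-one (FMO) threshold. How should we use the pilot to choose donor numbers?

The FMO also withholds everything at once, so incidental sticking is bundled with recognition. Inflated yields would size the study for the wrong population. CD123-intermediate cells here can bind CD303 antibody nonspecifically, probably through CD64, despite routine blocking. Settle the stain first.

1. Test human IgG plus TruStain FcX beside the routine block, starting at 2.5 µL each in 50 µL and titrating the IgG.
2. Incubate for 15 minutes at room temperature, then stain without washing.
3. Confirm that intermediate-cell signal nearly disappears while CD123-high staining remains.
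4. Calculate donor numbers from the variability of paired differences in CD123-high, CD303-positive yield.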